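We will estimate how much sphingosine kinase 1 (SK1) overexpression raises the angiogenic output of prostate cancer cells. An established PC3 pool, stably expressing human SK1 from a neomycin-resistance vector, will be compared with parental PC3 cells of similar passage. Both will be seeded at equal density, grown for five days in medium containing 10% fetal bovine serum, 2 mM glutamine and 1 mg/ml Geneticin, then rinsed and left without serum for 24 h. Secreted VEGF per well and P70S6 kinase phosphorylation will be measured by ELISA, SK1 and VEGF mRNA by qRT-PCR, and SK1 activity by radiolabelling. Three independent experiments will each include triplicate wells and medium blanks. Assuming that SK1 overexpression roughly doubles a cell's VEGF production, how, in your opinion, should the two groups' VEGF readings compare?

Geneticin (G418) blocks protein synthesis and kills mammalian cells that lack a resistance gene. The SK1 pool carries that gene, but parental PC3 cells do not, and 1 mg/ml is a full selection dose. After five days, most parental cells will be dead or dying, and the rinse will remove many of them, while the SK1 pool will have kept growing.

VEGF per well should therefore differ by far more than twofold, with parental readings probably near the medium blank. That gap would mainly reflect survival. Normalising to cell number or protein would not rescue it, because any remaining parental cells will have impaired translation, which also compromises the phosphorylation, mRNA and SK1 activity comparisons.

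Transfection and past selection might have shifted the pool's baseline, but pooling averages out clonal quirks, and any shift is minor beside losing the control cells.

Grow both groups without Geneticin for the experiment or, better, use an empty-vector pool under identical selection. Then normalise VEGF to viable cell number, and you should see roughly the twofold difference.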